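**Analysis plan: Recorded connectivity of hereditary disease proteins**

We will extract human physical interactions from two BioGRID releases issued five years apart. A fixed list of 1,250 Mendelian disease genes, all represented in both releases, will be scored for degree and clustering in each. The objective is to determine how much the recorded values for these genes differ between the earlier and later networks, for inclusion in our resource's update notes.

The same 1,250 genes appear on both sides of this comparison. Functional composition becomes a problem when disease genes are compared with other genes and the gap is attributed to disease, because the groups differ in processes that have network positions of their own. With one fixed list, there is no difference in membership to produce such a gap. This is true whether those processes owe their positions to biology or to research attention, and any newly recorded interactions are part of the change we intend to measure.

We will therefore use a standard paired analysis. Each release will be reduced to unique undirected interactions between distinct proteins. We will calculate degree for every listed gene, and clustering for those with at least two partners in both releases. Each gene's earlier value will be subtracted from its later value.

The update notes will give the median and interquartile range of these changes, together with the proportions of genes whose values rose, fell or stayed the same.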